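When you use inhibitors to identify the endocytic route stimulated by a pore-forming toxin, the inhibitor can change how much damage the cells suffer. In cultured glia, chlorpromazine inhibits pneumolysin-induced endocytosis at a low toxin dose, but at higher toxin doses it increases cytotoxicity and fails to inhibit. If you choose one toxin dose and validate the inhibitor separately, you can miss this damage and wrongly dismiss a pathway.

The reason inhibition fails is not established. The extra injury may mask it, or a stronger toxin stimulus may overwhelm the drug or recruit another route. Either way, assign a route only for the dose at which you have an interpretable result.

With chlorpromazine and pneumolysin in glia, expect the interaction and lower the toxin dose to about 1 hemolytic unit per ml, where the drug does reduce uptake. For other inhibitors, toxins or cell types, where the interaction is not established, check for combined damage by default.

To do so, run four groups at your working dose: vehicle, inhibitor, toxin and both together. Measure permeabilization during the uptake window, for example as propidium iodide-positive cells divided by total cells, and compare the combination with each agent alone. Also confirm that the inhibitor is active against a known cargo, such as transferrin for clathrin-mediated uptake.

For fluorescence uptake assays, normalize each trace to its starting value and then to its matching toxin-free control. The control for the combination is inhibitor alone. This accounts for the drug's effect on baseline uptake, but it cannot correct for damage that arises only when both agents are present.

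A single sublytic dose is adequate when a validated inhibitor reduces uptake without changing damage. In short glial assays, for example, Dynasore reduces pneumolysin-induced membrane uptake without changing acute permeabilization. Failed inhibition does not exclude a route even when damage is unchanged, so try less toxin or an unrelated inhibitor of that route.

Before reading failed inhibition as pathway independence, measure permeabilization with toxin and inhibitor together. If the combination adds damage, treat the uptake result as inconclusive and retest both uptake and damage at lower toxin doses.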